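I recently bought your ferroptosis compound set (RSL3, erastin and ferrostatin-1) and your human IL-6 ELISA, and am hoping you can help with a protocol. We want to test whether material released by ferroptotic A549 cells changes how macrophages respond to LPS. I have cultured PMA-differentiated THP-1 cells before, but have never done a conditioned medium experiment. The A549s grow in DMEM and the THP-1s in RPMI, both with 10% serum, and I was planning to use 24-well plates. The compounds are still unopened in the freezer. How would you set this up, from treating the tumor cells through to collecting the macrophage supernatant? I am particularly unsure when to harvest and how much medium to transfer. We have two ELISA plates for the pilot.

I'd pulse with RSL3, wash, and transfer at 50%, since carried-over drug can affect macrophages directly. Erastin is slower and washes out reversibly.

- Aliquot 10 mM DMSO stocks. A549s are fairly resistant, so test 1 to 10 µM RSL3 for 2 to 4 hours, using 50,000 cells per well seeded overnight.
- Wash three times and add 0.5 mL complete RPMI. Check at 4, 8 and 24 hours, and harvest at roughly 50% death, provided 2 µM ferrostatin prevents it.
- Prepare media from vehicle, RSL3, RSL3 plus ferrostatin, ferrostatin alone and identically washed cell-free RSL3 wells. Replace ferrostatin after washing. Spin at 500 g for 5 minutes and use fresh.
- Have 200,000 THP-1s per well ready, differentiated and rested for 24 hours. Add 250 µL conditioned medium and 250 µL fresh RPMI.
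- After 2 hours, add 10 ng/mL LPS or vehicle. Collect 18 hours later, spin, freeze at -80°C and check macrophage viability.

A549s can make IL-6, so assay each conditioned medium alone too. Judge the rescue against the ferrostatin-only medium, which may itself shift the IL-6 response. Use the first plate for one experiment, trying neat, 1:5 and 1:25 on key samples, and the second for two independent repeats in duplicate.

If the pulse won't kill, treat continuously and use RSL3 spiked into healthy-cell medium as your carryover control.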